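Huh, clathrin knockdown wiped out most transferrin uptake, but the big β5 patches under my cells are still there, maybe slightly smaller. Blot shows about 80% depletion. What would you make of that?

I'd take it at face value: your knockdown worked, and established β5 patches don't need normal clathrin levels to persist. Big patches may be αVβ5 networks, which, at least in C2C12 myoblasts, are mostly clathrin-free, with flat lattices scattered through them. The integrin is anchored to the substrate, so losing those lattices could leave most of the patch intact. Reduced endocytosis may also leave more integrin at the surface.

I wouldn't call them clathrin-independent yet, though. The remaining 20% could be concentrated in long-lived plaques, even when there is too little to sustain transferrin uptake. The patches may also predate the depletion, in which case you've tested maintenance but not formation. Less likely, given the uptake result, you may be looking at cells that escaped knockdown.

The quickest way to distinguish these is to give fluorescent transferrin for five to ten minutes, fix, and stain for β5 and clathrin heavy chain. Compare controls and cells with no uptake by TIRF, outlining the patches by β5 and then measuring the fraction that clathrin covers. If coverage has barely fallen, you need deeper depletion, so try a second siRNA round 48 hours after the first. If clathrin is gone, the patches can persist with little or none. Stain parallel dishes for stonin1, AP2 and vinculin. Networks have stonin1 but no vinculin, adaptors can remain without clathrin, and β5 that has moved into large focal adhesions can look deceptively similar.

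Then replate knockdown and control cells and look at 24, 48 and 72 hours, checking that the depletion holds. Large networks can take over a week on vitronectin, so try thin fibrillar collagen I alongside it. That takes one to three days in serum-grown C2C12, though other cells may differ. Failure to build new patches when controls do would suggest that clathrin matters for assembly. If the result is ambiguous, knock down AP2, which tests the lattice's contribution another way. I'd skip Pitstop 2 because of its off-target effects.

As for slightly smaller, measure patch area relative to cell area across three experiments before believing it. Match the cell density, because clathrin depletion slows growth and can change spreading.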